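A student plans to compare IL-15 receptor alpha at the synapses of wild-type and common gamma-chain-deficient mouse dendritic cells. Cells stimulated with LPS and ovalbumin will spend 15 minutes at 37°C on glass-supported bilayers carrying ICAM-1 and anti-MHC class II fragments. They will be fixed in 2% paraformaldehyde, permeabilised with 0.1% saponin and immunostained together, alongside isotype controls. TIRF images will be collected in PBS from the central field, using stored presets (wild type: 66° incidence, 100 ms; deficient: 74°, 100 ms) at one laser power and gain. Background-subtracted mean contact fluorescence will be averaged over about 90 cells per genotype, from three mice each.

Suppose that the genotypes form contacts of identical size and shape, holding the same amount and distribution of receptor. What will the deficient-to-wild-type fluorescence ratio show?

The two presets share exposure, power and gain, but they differ in incidence angle, which sets both the depth and the strength of the evanescent field. Taking 488 nm excitation, glass of index 1.515 and a medium close to PBS, the intensity decays over roughly 105 nm at 66° and 65 nm at 74°. The somewhat higher index of fixed cells lengthens both depths, especially the first.

One might hope this hardly matters for a receptor in the membrane touching the bilayer. However, the intensity at the glass itself also falls as the angle moves further beyond critical. For s-polarised light of equal incident intensity, it scales with the square of the cosine of the angle, making it about 0.46 times as strong at 74°. Faster decay then multiplies that by roughly 0.9 for label 20 nm from the glass, and roughly 0.6 for label at 100 nm. Saponin makes that deeper signal relevant, because the antibody can also reach receptor in vesicles just behind the membrane. Polarisation and the way the objective delivers the beam will alter the exact figures, but are very unlikely to cancel the loss.

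Staining the cells together controls labelling, and background subtraction removes an additive signal. Neither corrects a multiplicative difference in excitation, and because the angle is tied to genotype, every mouse will reproduce the same bias.

The deficient-to-wild-type ratio will therefore be well below 1, roughly 0.3–0.5 as an estimate, despite identical receptor amounts and distributions. It would look like a convincing defect in receptor recruitment. The student should image both genotypes at one angle, confirmed to give total internal reflection over the cells, and check the illumination each session with a fluorescent bilayer. Under those conditions the ratio should be about 1.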